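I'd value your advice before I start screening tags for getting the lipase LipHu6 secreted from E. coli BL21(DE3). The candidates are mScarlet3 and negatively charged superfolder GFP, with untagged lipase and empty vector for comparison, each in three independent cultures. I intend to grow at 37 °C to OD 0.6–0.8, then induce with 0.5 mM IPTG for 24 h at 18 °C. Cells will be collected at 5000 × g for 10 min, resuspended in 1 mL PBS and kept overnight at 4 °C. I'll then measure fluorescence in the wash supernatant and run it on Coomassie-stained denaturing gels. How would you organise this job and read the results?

Let's start with what a cold wash assumes. It suits ordinary E. coli carrying a harmless, soluble protein: the envelope stays intact, so anything recovered was already outside or loosely held. Do our cells still fit that description?

The spin and soak could in principle release cytoplasm and imitate secretion. However, 5000 × g is gentle, PBS is roughly isotonic, and we have no EDTA, detergent or freezing. To mislead us, lysis would have to supply much of the fusion band, and it would bring a ladder of host proteins with it. We expect a little background, and our gels will show if there is more.

Our cargo is also a lipase, so could it attack the envelope? That would take appreciable phospholipase activity, which we have no reason to assume. The untagged lipase helps here, provided it is expressed in soluble form at a comparable level.

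Finally, fluorescence only tracks the tag. The two fluorophores differ in brightness, a cleaved tag still glows, and untagged lipase is invisible. We therefore compare each wash with its own whole suspension and use the gel to rank constructs.

So we can run the screen as planned. We wash equal cell masses, keep the spent medium and a whole-cell sample, and clear the wash thoroughly before reading it against empty vector. We then load matched culture equivalents of medium, wash and pellet. A successful tag gives a prominent band roughly 27 kDa above the lipase, enriched over host proteins relative to the pellet, with little lipase in the untagged wash. We read that as tag-dependent release, whereas a wash resembling diluted lysate would indicate leakage. We choose the tag that releases the most full-length fusion, then confirm lipase activity with a p-nitrophenyl ester.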